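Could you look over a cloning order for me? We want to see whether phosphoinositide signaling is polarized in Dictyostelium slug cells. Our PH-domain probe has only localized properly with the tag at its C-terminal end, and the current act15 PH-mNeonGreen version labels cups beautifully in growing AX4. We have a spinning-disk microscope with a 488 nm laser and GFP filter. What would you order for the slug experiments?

Most people would keep the working fusion and change the promoter if the slugs looked dim. That is unlikely to help, because your design leaves the C-terminus of mNeonGreen exposed, and such proteins can lose most of their fluorescence during development under either act15 or coaA.

Order PH domain, linker, Achilles, stop codon. Moving mNeonGreen to the front would be an option for a more tolerant partner, but your probe needs its tag last. Achilles suits that position and your existing optics. You can use coaA to make expression more uniform.

Keep a PH-mNeonGreen control with the same backbone and promoter, since the evidence is narrow and other groups have had mixed outcomes. Without changing settings, image growing cells and then the anterior and posterior of roughly ten undiluted slugs for each construct. Express the background-corrected slug median as a fraction of the growing-cell median. A much smaller fraction for mNeonGreen supports the switch.

Before scoring polarity, check for aggregates and confirm the localization with an independent probe.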